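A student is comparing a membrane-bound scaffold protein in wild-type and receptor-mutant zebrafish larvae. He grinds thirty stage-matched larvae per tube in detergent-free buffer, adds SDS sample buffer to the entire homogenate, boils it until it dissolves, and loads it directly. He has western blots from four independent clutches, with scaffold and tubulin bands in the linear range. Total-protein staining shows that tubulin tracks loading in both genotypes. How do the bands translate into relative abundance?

The calculation depends on how much of the protein in the larvae reaches the gel. Trouble arises when a detergent-free homogenate is spun and only the supernatant is loaded. Even gentle clearing can remove a large share of a membrane-bound protein, and if that share differs between genotypes, redistribution looks like a change in amount. Here, the entire homogenate was dissolved in SDS and loaded directly. Nothing was discarded, so the ordinary normalized ratio is the right measure.

To derive it, let T be the amount of scaffold per larva and n the number of larval equivalents in a lane. Within the linear range, the background-subtracted signal is:

B = a × n × T,

where a describes transfer and detection for that antibody on that blot. In cleared lysate, this expression would also contain the factor (1 − p), with p being the pelleted share. With no spin, p is zero and the factor is one for both genotypes.

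Likewise, the tubulin signal is L = b × n × U, where U is tubulin per larva and b is its detection factor. Dividing removes differences in loading:

R = B/L = (a/b) × (T/U).

Samples on the same blot share a and b, and the staining supports tubulin as a stable reference. It follows that:

R_mutant/R_control = T_mutant/T_control.

The student can therefore proceed as usual.

1. Subtract local background from each scaffold and tubulin band.
2. Divide the scaffold signal by the tubulin signal in each lane.
3. Divide the mutant value by the wild-type value from the same clutch and blot.
4. Average the logarithms of the four ratios, calculate a confidence interval with clutches as the replicates, and convert back to a fold change.

A ratio near one half would mean that the mutants contain about half as much scaffold. He can report the result as total abundance without running any further fractions.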